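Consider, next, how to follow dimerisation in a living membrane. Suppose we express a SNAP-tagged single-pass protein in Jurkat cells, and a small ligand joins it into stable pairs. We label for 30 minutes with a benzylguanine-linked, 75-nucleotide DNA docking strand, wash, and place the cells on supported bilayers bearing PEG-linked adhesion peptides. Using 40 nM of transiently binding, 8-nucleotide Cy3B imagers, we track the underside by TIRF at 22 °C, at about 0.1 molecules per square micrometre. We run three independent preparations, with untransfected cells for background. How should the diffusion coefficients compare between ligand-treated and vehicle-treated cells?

Let's follow the protein from the cell surface to the fitted number. First it reacts with the docking strand, which stays outside because DNA crosses membranes poorly. Some protein remains unlabelled, but a pair with one label still moves as a pair, so we keep the mobility signal. Some DNA may stick to the cell or bilayer, and some labelled protein may be internalised. Untransfected cells show us the sticking, while internalised strands become inaccessible to imagers and mostly drop out.

Next we carry the label under the cell, where it might drag or snag. A free strand of this size diffuses at roughly 50–100 µm²/s, against roughly 0.1–0.3 µm²/s for our membrane protein. Since friction scales inversely with diffusion, the DNA adds under 1%, and even a tenfold increase in the narrow gap would leave it minor. Snagging would have to dominate the motion to hide dimerisation. That is unlikely for a flexible, negatively charged coil roughly 10 nm across, above a fluid bilayer with PEG-spaced attachments. The short imagers add little, and their exchange renews the fluorescence without moving the protein.

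Now we link spots into tracks. At 0.1 molecules per square micrometre, neighbours are a few micrometres apart, whereas steps are roughly 0.1–0.2 µm per frame, so mislinking should be rare.

Finally, we ask how much pairing changes the motion. In an ideal membrane, diffusion depends only logarithmically on size, giving a drop of around 10%. In a cell, two separate anchors and more encounters with obstacles can increase that drop, with fully additive friction giving a halving.

We should therefore see a lower diffusion coefficient with ligand than with vehicle, probably by a few tens of percent, with overlapping single-track distributions. Incomplete pairing will shrink the shift, but we can reasonably attribute it to dimerisation.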